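When is a supporting ingredient really inert? I've been reading about isolated lymphatic vessels, where sorbitol replaces some glucose so that osmolarity can be adjusted. It slows their contractions even at unchanged osmolarity, possibly through its metabolism, so the control is already depressed.

Then there is a charged dye that drives hydrogen production only when aggregated. Concentrated ascorbate, there to provide electrons, can dissolve it, probably by ousting the ions that bind it together. Each system is steeped in something whose side effects are easy to overlook because it has another job.

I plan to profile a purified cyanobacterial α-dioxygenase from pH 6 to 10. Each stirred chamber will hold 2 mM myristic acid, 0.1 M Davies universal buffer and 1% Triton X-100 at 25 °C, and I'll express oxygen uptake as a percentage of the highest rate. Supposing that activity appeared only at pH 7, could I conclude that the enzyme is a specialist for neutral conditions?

My enzyme would also be steeped in something I never vary. The buffer components correspond to the sorbitol and ascorbate, and turnover to contraction or hydrogen output. As with the vessels, my reference could itself be depressed, which percentages would conceal. Nor need the inhibition cancel, because the components change protonation across the range. I could mistake their behaviour for the enzyme's preference.

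So I couldn't conclude that. These enzymes can be much less active in phosphate and some sulfonate buffers, for unknown reasons. The Davies mixture can leave a lone peak about a tenth as high as the rate in Tris, even when the true profile is broad.

I'll start with 0.1 M acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. I'll compare Tris with the mixture at pH 7 and with glycine at pH 9, and believe a sharp optimum only if a second buffer reproduces it.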